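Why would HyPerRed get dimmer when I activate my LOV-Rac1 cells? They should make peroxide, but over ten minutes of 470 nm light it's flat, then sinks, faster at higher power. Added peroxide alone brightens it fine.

Most likely the 470 nm light is bleaching HyPerRed, whose mApple-derived chromophore is sensitive to blue light. Peroxide can only brighten it about twofold, while bleaching keeps accumulating, so the signal can sink faster at higher power even as peroxide rises. The flat stretch could be a real peroxide rise briefly cancelling the loss. Acidification is next, since HyPerRed dims as pH falls, followed by Rac1-driven spreading, which thins the cell.

The quickest test is to give cells expressing HyPerRed alone the same illumination. If they dim too, light is responsible. Recovery in the dark suggests photoswitching, while lasting loss suggests bleaching. Add 100 µM peroxide at the end to see whether the illuminated sensor still responds.

To recover the signal, run peroxide-insensitive HyPerRed-C199S in your LOV-Rac1 cells on the same schedule at every power, as it controls for light, pH and shape together. Normalize each cell to its value before illumination, then divide by the C199S mean at the same time and power. Assuming both probes bleach alike, peroxide shows as the sensor fading less, giving a ratio above 1. Blue light can itself generate peroxide, so compare with cells lacking LOV-Rac1.

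To reduce bleaching, pulse the blue light. The usual LOV2 domain stays active for tens of seconds, so start with 200 to 500 ms every 10 to 15 seconds, at the lowest power that gives ruffling. Take each red frame just before a pulse, in case of transient photoswitching, and measure background-subtracted, whole-cell integrated intensity to limit shape effects.

If the artifact still dominates, measure released peroxide with Amplex Red in buffer collected after illumination, keeping the reagent away from blue light.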